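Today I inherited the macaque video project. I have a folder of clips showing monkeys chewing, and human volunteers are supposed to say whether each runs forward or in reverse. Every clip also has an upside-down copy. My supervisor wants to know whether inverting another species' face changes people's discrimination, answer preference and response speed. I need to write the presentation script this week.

My instinct is to shuffle everything, but inversion and reversal both make a monkey look odd. Volunteers might partly answer about orientation, and constant flipping might slow the inverted trials. My script could manufacture bias and speed differences.

I'll therefore run one orientation per block, with a rest between, and give half the volunteers each order. Playback will stay random, half forward and half reversed. A true sensitivity difference should remain.

I'm extrapolating from sparse evidence on human faces. Randomly assigning volunteers to this or an equally long shuffled version would let me check.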